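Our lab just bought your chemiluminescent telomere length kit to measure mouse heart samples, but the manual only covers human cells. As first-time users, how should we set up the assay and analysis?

The probe and detection reagents work unchanged because mice and humans share the same telomere repeat. The main change is pulsed-field electrophoresis, since common strains have telomeric fragments of roughly 30 kb and upward that compress on standard gels. Short-telomere mice such as Mus spretus can use the standard gel.

Start with 20 to 30 mg of fresh or snap-frozen heart, rinsed free of blood. Gently isolate nuclei, embed them in agarose plugs and treat with proteinase K overnight at 50°C. Inactivate with PMSF, wash thoroughly and digest about 2 to 3 µg overnight with the kit's enzymes. Gentle liquid extraction with wide-bore tips also works, but spin columns shear long telomeres.

Run 1% agarose in 0.5× TBE at 6 V/cm and 14°C, starting with 1 to 6 second switching for 16 hours. Include the kit control and markers spanning about 5 to 200 kb. Photograph the stained gel beside a ruler, since unlabeled markers won't appear on the blot. Depurinate so large fragments transfer, then follow the manual.

From an unsaturated image, subtract background and calculate mean fragment length as ΣOD / Σ(OD/L), where OD is signal and L is size at each position. This includes subtelomeric DNA, roughly 10 kb in C57BL/6 with HinfI, which cancels in kb differences within a strain. For absolute lengths or comparisons with human repeat lengths, subtract it. Your strain and enzymes may differ, so estimate it by extrapolating mean length against lane signal to zero, using equally loaded samples of widely varying length.

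Pilot two or three spare samples first, with an undigested lane to check integrity. For the study, match strain, age and sex, and repeat one mouse reference on every gel.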